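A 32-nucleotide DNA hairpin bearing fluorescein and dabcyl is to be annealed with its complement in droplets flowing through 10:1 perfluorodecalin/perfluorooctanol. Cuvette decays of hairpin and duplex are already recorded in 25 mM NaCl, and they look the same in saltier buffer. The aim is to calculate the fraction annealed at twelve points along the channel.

Photons from separate populations add, so F = (1−α)F_hairpin + αF_duplex, where α is the annealed fraction. Write the droplet signal as F + D, with D representing any droplet-specific distortion. Whatever part of D resembles F_duplex − F_hairpin gets absorbed into α.

Cuvettes cannot reveal D, however many salt concentrations you try. In this carrier, D appears at low salt and fades as salt rises. Therefore, replace 25 mM NaCl with 150 mM in all inlets. Because other hairpins may need more, estimate D by subtracting normalised cuvette references from their droplet counterparts, and add salt to both until it is negligible.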